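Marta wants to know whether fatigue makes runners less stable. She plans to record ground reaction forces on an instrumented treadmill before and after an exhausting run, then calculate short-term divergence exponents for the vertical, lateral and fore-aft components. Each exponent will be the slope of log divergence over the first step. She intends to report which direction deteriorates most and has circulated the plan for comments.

The comparison between directions needs one more check, since a shared window can measure a different part of each curve. In healthy adults walking on a treadmill at preferred speed, the steep phase lasts roughly 0.5–0.75 stride for vertical force, against 1.5–2 strides for lateral centre of pressure and more for fore-aft centre of pressure. Slopes depend strongly on the interval fitted. Marta cannot assume those durations, or the customary step, suit running forces.

She should first process a few runners, fresh and fatigued, and extend every curve until it flattens. On each she should draw a step fit, a stride fit and a fit spanning 10–90% of the maximum. The last is a usable option, without any assurance of better reliability. Because units shift log curves, she must state how she defines its limits, along with the curve length.

I recommend approving the one-step window only if it stays within every steep phase and tolerates small changes in length. Failing that, she should choose a window per component and report the fatigue effect under both analyses.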